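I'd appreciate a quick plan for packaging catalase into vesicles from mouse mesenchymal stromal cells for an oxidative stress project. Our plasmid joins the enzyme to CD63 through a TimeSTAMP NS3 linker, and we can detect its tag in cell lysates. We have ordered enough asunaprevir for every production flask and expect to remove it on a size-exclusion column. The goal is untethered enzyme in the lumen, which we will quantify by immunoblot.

Run your production flasks without asunaprevir, reserving 3 µM for one uncleaved control. The linker apparently cuts slowly enough to allow packaging, whereas inhibitor-grown vesicles keep their cargo tethered despite cleanup and prolonged warming. Isolate about 48 hours after transfection and compare free catalase at equal particle counts. Consider that amount final. If it falls short, produce again, ideally with a C1A/S155D DnaB mini-intein linker. Your cells and enzyme go beyond the existing evidence, so test whether a day at 37 °C changes the bands in one aliquot, and freeze the rest.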